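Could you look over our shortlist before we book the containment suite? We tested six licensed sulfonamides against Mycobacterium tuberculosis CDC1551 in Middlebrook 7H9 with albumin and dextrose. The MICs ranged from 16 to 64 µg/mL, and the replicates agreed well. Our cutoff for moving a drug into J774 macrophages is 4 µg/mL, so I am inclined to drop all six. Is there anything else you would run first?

Keep all six until you have retested them with vitamin B12, which macrophages appear to supply and 7H9 lacks. CDC1551 has a defective MetH methionine synthase, and B12 represses its backup, MetE. With neither working, folate is thought to become trapped as methylfolate, and sulfonamide MICs can fall far enough to cross your cutoff.

1. Run CDC1551 beside MetH-intact H37Rv in plain broth, broth with 1 µM cyanocobalamin, and broth with cyanocobalamin plus 1 mM L-methionine. Shield the plates from light, and raise B12 until the MIC levels off.
2. Give each strain and medium its own drug-free wells. B12 alone can stall CDC1551, and an MIC counts only if its control grows.
3. Read viability after seven days at 37°C, and divide the plain MIC by the B12 MIC. Expect a large ratio only for CDC1551. A shift that survives methionine argues against simple starvation.
4. Count colonies of both strains from treated and untreated macrophages at 0 and 72 hours, keeping ordinary 10% fetal bovine serum.

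Claim general antituberculosis activity only for drugs that also inhibit H37Rv.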